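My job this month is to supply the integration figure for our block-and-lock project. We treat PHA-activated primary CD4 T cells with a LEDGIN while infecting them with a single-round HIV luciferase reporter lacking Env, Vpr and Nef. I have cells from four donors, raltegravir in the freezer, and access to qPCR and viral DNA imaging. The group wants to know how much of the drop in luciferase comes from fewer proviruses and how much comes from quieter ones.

The harvest day matters most here. Waiting a week would clear unintegrated DNA, but expressing cells appear to be outgrown during that time, even with this stripped-down reporter. Vehicle cultures would lose proviruses while silenced ones persisted, and real inhibition could vanish or look reversed. Healthy cell counts would not rule this out, and an integration-specific assay could not rescue a late sample.

First, I will set up vehicle, the LEDGIN series and raltegravir at matched multiples of each IC50. Raltegravir shows me what reduced integration alone looks like, though its high doses can also leave quiet, stable proviruses.

Second, I will take part of each culture on day 3 for nested Alu-LTR qPCR, normalized to a single-copy gene, and for luciferase, normalized to protein. Total DNA qPCR and imaging would both count unintegrated forms. If I image as well, I need uninfected controls, since background is roughly 0.1 to 0.2 spots per cell.

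Third, I will repeat the Alu-LTR measurement on those cultures on day 7.

Fourth, writing I(d,t) for integrated copies per cell at dose d and day t, I will fit I(d,3)/I(0,3) for the integration curve. Dividing vehicle-normalized day 3 luciferase by that fraction gives relative expression per provirus, which separates the two effects the group asked about.

Fifth, I will compute retention, R(d) = I(d,7)/I(d,3). A late harvest overstates residual integration by R(d)/R(0). If this grows with dose, my late counts and late expression per copy describe only the survivors. If retention is similar throughout, late harvests are fine.

Should late DNA fall with raltegravir but not with the LEDGIN, I will suspect selection ahead of leftover unintegrated DNA. Retargeting might change Alu-LTR detection efficiency, but that should mostly cancel in the retention ratio.

The evidence covers few donors, and outgrowth has not been shown directly. Day 3 might not be free of it either, so I will bank pellets on days 2 and 4.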